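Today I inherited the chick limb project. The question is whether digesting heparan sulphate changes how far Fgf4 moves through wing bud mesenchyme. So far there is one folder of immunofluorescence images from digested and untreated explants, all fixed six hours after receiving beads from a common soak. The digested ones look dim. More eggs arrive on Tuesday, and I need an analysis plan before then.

Ordinarily I would blank out the beads and compare the six-hour curves, but that treats the source as something the tissue cannot change. If digestion depletes the beads, dim tissue now could conceal extensive spread earlier. I therefore need bead readings and earlier samples above all.

1. I'll fix both groups in parallel at one, two, four and six hours, including blank beads. The evidence for depletion is narrow, coming from Fgf8 in mouse forebrain, so I must find my own window.

2. In every explant I'll read a narrow strip just within the bead's perimeter. Saturation will mean taking an extra, shorter exposure, identical across groups.

3. I'll read the mesenchyme separately in 10 µm rings to about 200 µm. After subtracting the corresponding blank values from bead and tissue, I'll scale to one reference, the earliest controls' mean innermost ring.

4. I'll integrate each profile and let residuals decide between an exponential, which is straight on semilog axes, and a power law, log I = a + b log d. Here I is intensity and d is micrometres from the bead edge, so b describes decay and a estimates log intensity at 1 µm.

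5. Before comparing gradients, I'll run a treatment-by-time ANOVA on the bead readings and inspect confidence intervals. The intercepts should tell the same story, though they come from tissue and cannot substitute for those readings.

6. Wherever beads match, I can attribute area and slope differences to the mesenchyme. Otherwise I'll report depletion and use earlier, matched times. Dividing by what remains in the bead would ignore its history. Without a matched time, I can't separate source from tissue.

7. I'll call a group steady only if its successive profiles agree.

Even clear depletion won't distinguish faster release from protein breakdown, and it might explain only some of the dimming.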